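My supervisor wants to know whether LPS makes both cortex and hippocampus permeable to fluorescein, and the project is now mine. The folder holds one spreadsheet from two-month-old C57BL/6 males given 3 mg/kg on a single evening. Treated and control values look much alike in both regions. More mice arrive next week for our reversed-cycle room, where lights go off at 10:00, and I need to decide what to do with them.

A quick report that LPS leaves both regions intact would mistake a weak challenge for a resistant barrier. Little leak is just what I should expect from 3 mg/kg given once. Rushing to 5 mg/kg could mislead me too, since some mice may die and I would measure only the survivors.

The better move is less LPS per injection, on two successive days. I will give 2 mg/kg intraperitoneally at 11:00, which is an hour into their night, under red light. The same amount follows at 11:00 the next day, with weight and humane endpoint checks throughout.

At 11:00 on day three, each mouse gets 100 µL of 100 mg/mL sodium fluorescein under the skin. Anesthesia, serum collection and perfusion follow 45 minutes later. For each region, I will express dye per gram relative to dye per microliter of serum.

I expect reproducible leak with hardly any mortality, but not every lab sees the same thing. I will test both expectations on a handful of mice with simultaneous vehicle controls before committing the shipment.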